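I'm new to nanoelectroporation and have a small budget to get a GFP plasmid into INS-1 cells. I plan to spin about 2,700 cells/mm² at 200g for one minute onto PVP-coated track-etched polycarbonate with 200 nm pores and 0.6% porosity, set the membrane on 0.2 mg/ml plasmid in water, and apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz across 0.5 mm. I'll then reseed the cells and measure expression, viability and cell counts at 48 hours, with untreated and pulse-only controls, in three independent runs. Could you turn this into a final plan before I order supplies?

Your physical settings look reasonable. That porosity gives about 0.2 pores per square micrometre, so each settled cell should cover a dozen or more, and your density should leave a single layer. PVP is poor for attachment, however, which matters if the method needs more than contact. Does it? The pulse is focused on a cell only where that cell closes off a pore, and a loosely resting cell may leave current a way around. Reasoning cannot say whether spinning closes that gap or which coating would. Experimental evidence in INS-1 cells, though limited, suggests an answer: when they are pulsed within minutes, delivery nearly fails on PVP and bare polycarbonate, fibronectin does not appear to rescue it, and alumina works much better. The seal is the suspected cause.

I would therefore have the membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. Buy only a few initially, and check immediate uptake of labelled plasmid beside a PVP membrane, with the same delay after spinning. When uptake is confirmed, order enough alumina-coated membranes for all three runs, and keep your spin, pulses, DNA concentration, controls and 48-hour readouts.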